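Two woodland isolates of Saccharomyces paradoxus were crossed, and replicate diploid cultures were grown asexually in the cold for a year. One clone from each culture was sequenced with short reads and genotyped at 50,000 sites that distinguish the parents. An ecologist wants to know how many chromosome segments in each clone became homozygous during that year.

A diploid genotype is inferred from a mixture of reads from two homologs. If one homolog's reads are locally lost or misaligned, a heterozygous site looks homozygous.

With M markers and independent errors of probability e, false runs of k markers would number roughly M × e^k. But neighbors share reads, so one fault can produce a whole run, and that formula is too optimistic. Real events are rare, so even occasional faults inflate the count, including at 70x with unique mapping and indel realignment.

A local fault covers two or three markers far more easily than ten. Hence, require at least ten consecutive SNPs homozygous for the same parent before merging, and exclude shorter runs unless independently confirmed.

This argument does not fix the number ten, which has narrow empirical support. To calibrate it, separate the homologs by sequencing all four haploid spores of a tetrad from several clones. True homozygosity gives 4:0, whereas heterozygosity gives 2:2 or occasionally 3:1. For each k, calculate contradicted tracts divided by tested tracts. Adopt the smallest k from which that fraction stays at zero.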